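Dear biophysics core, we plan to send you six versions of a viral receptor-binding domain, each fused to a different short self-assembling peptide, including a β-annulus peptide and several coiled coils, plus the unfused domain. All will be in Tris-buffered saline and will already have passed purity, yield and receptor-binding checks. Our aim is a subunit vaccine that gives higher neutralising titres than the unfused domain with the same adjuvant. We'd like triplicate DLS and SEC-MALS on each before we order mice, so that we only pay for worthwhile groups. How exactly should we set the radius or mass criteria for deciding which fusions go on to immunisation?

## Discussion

A size cutoff would save money only if size in buffer predicted neutralising titre, so I would start with what a large reading means. It could be an ordered particle displaying the domain well, but it could equally be an irregular aggregate. DLS weights large species so heavily that a trace can dominate, and your receptor-binding check would not establish that the large species is the active one. SEC-MALS helps separate those possibilities.

A small reading troubles me more, because that is what would eliminate a group. Short peptides often associate weakly, and their assemblies can fall apart during column dilution or be lost on filters. A coiled-coil dimer or trimer may also shift the radius only modestly. Even the β-annulus fusion may fail to form a shell with a bulky domain attached, yet still associate when concentrated on an adjuvant or at the injection site.

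Nor does improvement require a particle. An added peptide could supply T-cell help or alter adjuvant binding, uptake or retention. A fusion that looks monomeric could therefore beat the unfused domain, while a handsome particle could bury the neutralising surface. Triplicates would improve precision without resolving any of this. The usual sound reasons for dropping a construct, namely poor purity, yield or binding, are already excluded.

I would set no radius or mass threshold for entry. I cannot predict the winner, but I am fairly confident that such a gate risks discarding it. Immunise with all six fusions and the unfused control, at equal doses of the domain and with the same adjuvant, and keep our measurements to interpret the outcome and track batch consistency. If cost is limiting, begin with small groups for all seven, then confirm the best by neutralising titre in a properly powered comparison.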